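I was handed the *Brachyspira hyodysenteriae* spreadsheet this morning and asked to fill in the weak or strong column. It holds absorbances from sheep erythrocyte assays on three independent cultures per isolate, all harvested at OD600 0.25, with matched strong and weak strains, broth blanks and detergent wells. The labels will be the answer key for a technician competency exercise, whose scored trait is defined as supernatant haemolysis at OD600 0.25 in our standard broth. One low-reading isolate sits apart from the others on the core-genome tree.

My eye goes to that stray isolate first. Some strains give little lysis at 0.25 and then draw level with the reference by about 0.55. If these labels were meant to describe overall haemolytic capacity, for surveillance or an association study, I would hold back the weak calls until I had denser harvests, starting with that one.

But what is the column for? The exercise defines its trait at 0.25 in our broth, exactly as these samples were grown. Whatever an isolate does later, the correct answer for the technicians stays the same. Its place on the tree can't alter a measured phenotype either. I need no new cultures.

So I'll do the ordinary analysis. I'll convert the absorbances to percentage lysis with 100 × (sample − broth)/(detergent − broth) and check that the readings aren't saturated. Then I'll compare each isolate with the strong strain, correct for multiple comparisons, and weigh each gap against the scatter in the controls. Those clearly lower go down as weak, including the stray if it qualifies. The column heading will state the broth and harvest density.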